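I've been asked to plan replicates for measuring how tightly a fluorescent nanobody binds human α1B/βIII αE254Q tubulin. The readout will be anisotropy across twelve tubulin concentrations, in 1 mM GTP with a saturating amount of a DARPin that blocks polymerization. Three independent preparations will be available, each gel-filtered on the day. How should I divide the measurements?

Aggregates from storage are the first thing anyone would query, but same-day gel filtration deals with them. What gives me pause is the mutant, since small changes probably get amplified when repeated through an assembly. In microtubules, pure Q grows too fast, bends and expands too little. For a cap mimic I'd want about 20% Q in αE254N, matched to wild-type growth.

That amplification needs tubulin packed against tubulin, though, and the DARPin keeps these dimers apart. With no lattice, there is no repetition for a second mutant to interrupt.

I'll run duplicate titrations for each preparation, fit each preparation separately, and report the mean and spread of the three dissociation constants, using αE254Q alone throughout.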